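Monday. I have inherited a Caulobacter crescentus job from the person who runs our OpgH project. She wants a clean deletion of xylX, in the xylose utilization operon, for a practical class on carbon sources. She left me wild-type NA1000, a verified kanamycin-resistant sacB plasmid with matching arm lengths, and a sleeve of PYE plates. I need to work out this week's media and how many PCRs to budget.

Her opgH depletion strains have to be assembled in M2G with inducer, so I should consider whether mine does too. That trouble arises when expression of the periplasmic glucan synthase is altered, probably because dilute PYE stresses the envelope during construction. For another envelope or osmotic regulation gene, I would try both media side by side.

But xylX is for sugar catabolism, and my starting cells are wild type. They do not need xylose to grow on PYE, and their glucan synthesis is untouched. Minimal medium would just slow me down, so I will use the plates she left.

I will electroporate, select integrants on PYE with kanamycin at 30°C, grow a couple overnight without antibiotic, and plate on PYE with sucrose. Then I will patch for kanamycin sensitivity and check about two dozen colonies with primers beyond the arms. Around half should carry the deletion. After sequencing one junction, I will compare growth on glucose and xylose as sole carbon sources and freeze the strain for the class.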